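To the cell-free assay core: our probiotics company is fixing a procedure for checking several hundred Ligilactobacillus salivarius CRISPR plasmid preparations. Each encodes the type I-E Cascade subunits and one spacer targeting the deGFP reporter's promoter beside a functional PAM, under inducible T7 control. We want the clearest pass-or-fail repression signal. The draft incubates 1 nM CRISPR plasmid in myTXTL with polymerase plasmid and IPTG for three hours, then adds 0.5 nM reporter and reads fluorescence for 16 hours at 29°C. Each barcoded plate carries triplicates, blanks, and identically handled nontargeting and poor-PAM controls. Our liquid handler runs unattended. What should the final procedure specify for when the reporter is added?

The timing has to be judged against the stability of deGFP. Cascade repression requires T7 polymerase to be made, five kinds of subunit to be expressed, and the crRNA to be processed and assembled into the complex. A reporter present from the outset is transcribed throughout that lag, and the resulting fluorescence persists even if repression later becomes complete. A head start removes much of this background.

The draft takes on trust that the extract will still express a reporter well after three hours. The strongest contrary case is that T7 transcription consumes nucleotides, Cascade synthesis drains energy, and by-products accumulate, leaving every well dim. Fold repression could then look respectable while the absolute gap between passing and failing preparations became too small to score.

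That case is not persuasive at these settings. At 29°C, myTXTL ordinarily remains productive well beyond three hours, and 1 nM CRISPR plasmid is a modest load. Some yield will be lost, but 0.5 nM of a strong deGFP reporter should remain comfortably above the blanks. The nontargeting control undergoes the same ageing and expression burden, so general exhaustion would be visible on every plate. Simultaneous addition would buy brighter controls at the price of fluorescence in precisely the wells that should be dark.

The remaining objections are minor. Cas3 is unnecessary because promoter binding itself blocks transcription, and the poor-PAM control checks that repression depends on proper recognition. A second dispensing step would be a burden by hand, but costs little on an unattended handler, and triplicates should expose an isolated missed addition.

Keep the procedure as drafted: add 0.5 nM reporter after the three-hour incubation with polymerase plasmid and IPTG, then read for 16 hours at 29°C. I am fairly confident this will separate passes from failures more clearly than adding the reporter at the start, and the existing controls are sufficient.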